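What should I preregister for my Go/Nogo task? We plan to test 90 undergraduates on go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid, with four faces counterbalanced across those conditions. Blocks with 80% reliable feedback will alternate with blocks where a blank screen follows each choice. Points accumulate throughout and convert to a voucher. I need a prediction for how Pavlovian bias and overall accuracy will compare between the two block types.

Best answer: Many reviewers would ask whether some faces are more inviting than others, but your counterbalancing stops that from favouring any condition.

Think instead about what the blank screen does. It removes the evidence that acting makes a difference, while leaving the signals of good and bad prospects in place. A person in that position may feel less control and let those signals steer. They may also simply hold back when they can't check their choices. So a period without outcomes needn't be a neutral view of what was learned.

Your faces will still signal gain or loss, but pressing will have no visible result. What follows is a particular fact about this task: pressing drops by around seven percentage points for loss cues and hardly at all for win cues. That hurts go-to-avoid and helps nogo-to-avoid. If you predict that bias fades along with the outcomes, you will probably have the sign wrong.

Preregister a larger measured bias without feedback, with overall accuracy a little higher too. An increase in bias of about 40% is a reasonable guide, but the evidence is limited, so commit only to the direction. Fit accuracy ~ action × valence × block type × centered block number, coding nogo, avoid and no-feedback as +0.5 and their counterparts as −0.5. Your prediction is a positive action × valence × block type coefficient. Promise to report the change in each of the four conditions, and list both reduced control and greater caution as possible causes, because that coefficient can't separate them.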